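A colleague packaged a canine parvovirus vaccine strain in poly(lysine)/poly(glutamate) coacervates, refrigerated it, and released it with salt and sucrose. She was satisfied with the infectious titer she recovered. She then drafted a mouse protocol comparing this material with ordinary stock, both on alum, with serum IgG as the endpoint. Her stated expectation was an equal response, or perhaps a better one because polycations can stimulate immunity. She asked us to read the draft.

Her prediction should be lower IgG from the recovered virus, even unheated and fully infectious. A titer shows that particles can infect cells, but the polypeptides travel with them into the syringe. There they are more likely to interfere than to help, possibly by covering dominant epitopes or occupying the alum.

We recommended a pilot with matched capsid and alum doses. It should compare free virus in buffer, free virus in release solution, that mixture plus polypeptides, and coacervate-derived virus. Successive comparisons estimate the effects of vehicle, polymers, and encapsulation. A polypeptide-only group supplies the background.

She should titrate sera against native virus and divide the geometric mean titer of the coacervate group by that of the free-virus group. She can call the response preserved only if the ratio's lower confidence bound exceeds a margin chosen beforehand.

The evidence for this prediction is narrow and the mechanism is unproven, so her pilot must supply the size of any deficit. Lower IgG alone would not establish lost protection.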